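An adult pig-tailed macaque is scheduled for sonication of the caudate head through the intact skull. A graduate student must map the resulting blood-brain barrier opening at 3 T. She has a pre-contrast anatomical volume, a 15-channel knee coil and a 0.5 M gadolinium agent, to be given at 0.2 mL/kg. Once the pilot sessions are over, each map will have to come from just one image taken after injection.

**Question 1. Which acquisition should she choose, and how should she make the map?**

She should choose T1-SPACE, a 3D turbo spin echo with variable flip angles and T1 weighting. Starting from the manufacturer's T1 preset, she sets TR to 700 ms, TE to roughly 6.4 ms and resolution to 0.5 mm isotropic. After registration, she marks enhancement along the entire beam, since the skull can split the opening into patches.

**Question 2. Why would replacing MPRAGE with FLASH be an incomplete solution?**

It reduces the anatomical contrast that camouflages faint leakage, but vessels carrying gadolinium still shine and may be counted as opened tissue. SPACE also attenuates flowing blood, so a bright focus is more likely to be a true leak.

**Question 3. How can she tell whether it works for her?**

The evidence is limited and differs among groups. Her pilots should therefore include both SPACE and gradient echo, in alternating order, scored as (target mean − mirrored mean) / noise standard deviation. She should also view each focus in three planes, because sluggish veins and choroid plexus can still enhance.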